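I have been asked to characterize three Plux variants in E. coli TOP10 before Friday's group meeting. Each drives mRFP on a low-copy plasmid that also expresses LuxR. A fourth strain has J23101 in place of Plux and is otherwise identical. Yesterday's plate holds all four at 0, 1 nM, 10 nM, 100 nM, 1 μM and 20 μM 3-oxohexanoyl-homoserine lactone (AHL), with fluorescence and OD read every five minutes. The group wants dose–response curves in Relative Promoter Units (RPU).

That fourth strain has both LuxR and AHL, and together they can repress J23101. If I divide dose by dose, a shrinking denominator will look like extra induction. Losing a fraction r inflates RPU by 1/(1 − r), perhaps four- to fivefold at my top dose, with smaller errors down to 10 nM.

I will subtract backgrounds and average S = (dF/dt)/OD over exponential growth, where F is fluorescence. Every point then gets the same denominator: RPU = S(variant at that dose)/S(J23101 with solvent only). Those wells still carry LuxR, so its burden stays matched.

The dosed reference wells become my diagnostic, giving r = 1 − S(with AHL)/S(without AHL). Healthy growth curves cannot clear them. Evidence for this repression is thin and its mechanism is unknown, so I will also run J23101 without LuxR and PlacIQ with LuxR, each with and without AHL. Both should hold steady if the effect is specific. My legend will say that the reference had LuxR and no AHL.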